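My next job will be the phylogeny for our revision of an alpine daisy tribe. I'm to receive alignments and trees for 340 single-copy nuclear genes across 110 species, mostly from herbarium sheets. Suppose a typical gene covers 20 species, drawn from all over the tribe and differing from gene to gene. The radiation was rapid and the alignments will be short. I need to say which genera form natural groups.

Twenty out of 110 means about 82% missing per gene, and that should decide my software. Short alignments and a rapid radiation would normally send me to hybrid weighted ASTRAL. However, its simulated lead over ASTRAL-III at 20–60% random absence reverses at 80%, and nobody knows why. Its rank on real data this thin is unsettled, so I won't rest name changes on it.

Simply switching to ASTRAL-III isn't enough, since its search can leave out good splits on very sparse data. I'll run Asteroid and unweighted ASTER beside it. All three get the gene trees as delivered, because IQ-TREE annotation would resolve polytomies and could introduce false branches.

If the three trees match, that is our phylogeny. If they don't, I'll add Asteroid's splits to ASTRAL-III's search and run it again. A higher quartet score means the first search was too narrow, in which case I'll take the rerun. Whatever the score does, I'll list the clades still in conflict as uncertain and propose new generic limits only where the trees agree.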